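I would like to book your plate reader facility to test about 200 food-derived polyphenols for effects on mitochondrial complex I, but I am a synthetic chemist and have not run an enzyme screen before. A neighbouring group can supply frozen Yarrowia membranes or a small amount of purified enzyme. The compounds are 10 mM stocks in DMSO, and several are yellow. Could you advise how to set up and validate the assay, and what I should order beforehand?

Use the membranes, saving purified enzyme for confirming hits.

1. Order deamino-NADH (which avoids Yarrowia's alternative dehydrogenase), NADH, decylubiquinone, piericidin A, asolectin, HEPES, sodium azide and UV-transparent 96-well plates.

2. Start with 200 µL containing 20 mM HEPES at pH 7.5, 2 mM azide, 60 µM decylubiquinone and about 5 µg membrane protein. Preincubate with 10 µM compound for five minutes, keeping DMSO at 1%.

3. Add 100 µM deamino-NADH and read 340 nm kinetically for ten minutes at 30 °C.

4. Book a pilot session comparing DMSO with 2 µM piericidin, aiming for linear rates and Z′ above 0.5.

5. Screen in duplicate with membrane-free compound blanks. Slopes cancel constant colour, but polyphenols can oxidise and drift.

6. Confirm hits with fresh dose-response curves, using purified enzyme and added phospholipid (asolectin). Keep using deamino-NADH, because the alternative dehydrogenase can co-purify and mask inhibition. NADH is fine if both give matching rates and piericidin sensitivity in each preparation.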